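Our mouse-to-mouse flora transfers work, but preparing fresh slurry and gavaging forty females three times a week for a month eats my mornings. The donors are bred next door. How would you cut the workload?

If your recipients are antibiotic-depleted and you can spare female donors, I'd co-house and skip gavage. Mice eat each other's pellets, which can give a donor-like community in about a day, whereas gavage takes about a week. After one day of plain water, pair each recipient with an untreated, age-matched donor in a clean cage for two weeks. One donor per three or four recipients saves mice and cages but may be slower. Those donors shouldn't return to the colony.

Otherwise, cut to three gavages in the first week, using frozen slurry, and let dirty donor bedding do the rest. That takes you from about 480 gavages to 120, with one preparation.

- Make one pooled batch at about 100 mg/ml in pre-reduced PBS with 0.05% cysteine and 15% glycerol. Strain it and freeze single-session aliquots at minus 80°C. At 200 µl per mouse, 10 ml covers a session, and caecal contents from surplus donors provide bulk quickly.
- Thaw each aliquot just before dosing, keep it capped and discard leftovers.
- Add a generous handful of soiled donor bedding, with fresh pellets, to each cage twice weekly, including at every cage change.

If your recipients keep their own flora, which can spread to co-housed donors, or the donor profile fades, retain one weekly frozen booster.

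Success depends on the colonies, so try either method in three or four cages alongside your current one, comparing donor similarity and your usual readout at four weeks, then switch between cohorts. For easy collection, leave donors in an empty, clean cage for 15 to 20 minutes while you set up.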